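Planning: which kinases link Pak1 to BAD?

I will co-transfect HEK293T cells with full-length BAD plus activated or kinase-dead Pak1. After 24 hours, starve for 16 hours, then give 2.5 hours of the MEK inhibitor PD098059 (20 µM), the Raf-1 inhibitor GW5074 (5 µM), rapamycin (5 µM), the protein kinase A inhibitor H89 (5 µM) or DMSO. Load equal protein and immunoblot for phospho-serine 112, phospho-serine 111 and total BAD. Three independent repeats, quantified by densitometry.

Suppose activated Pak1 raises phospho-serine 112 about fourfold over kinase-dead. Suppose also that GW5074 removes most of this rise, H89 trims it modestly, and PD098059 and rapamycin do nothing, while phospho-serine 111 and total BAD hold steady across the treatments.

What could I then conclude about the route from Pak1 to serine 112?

The fourfold rise over kinase-dead tells me that the effect depends on Pak1 activity, and steady total BAD means the inhibitors are changing phosphorylation rather than abundance. Pak1 can phosphorylate and help activate Raf-1, so the GW5074 result fits a sensible route.

Could GW5074 instead be suppressing protein kinase A, which also phosphorylates serine 112? For that to explain the result, protein kinase A would have to carry most of the rise, and H89 should then remove most of it too. H89 only trims it. Inhibition at 5 µM may be incomplete, but GW5074 would have to block that pathway much better by accident than H89 does at an ordinary working concentration. I think that is unlikely. GW5074 could hit some other kinase, which limits how firmly one compound identifies Raf-1, though nothing in this pattern points to a better candidate.

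I also wonder whether the lack of response to PD098059 contradicts a role for Raf-1. It would if Raf-1 could reach BAD only through MEK, ERK and RSK, but Raf-1 also has MEK-independent functions, including at mitochondria. The dose is conventional, and a phospho-ERK blot on the same lysates would confirm that it worked. Rapamycin at 5 µM is ample to shut down signalling from mTORC1 to S6 kinase.

I would conclude that Pak1 raises serine 112 phosphorylation mostly indirectly, through a GW5074-sensitive step that is most likely Raf-1, with no evident need for MEK or mTORC1. Protein kinase A may contribute a little, although H89 is not selective enough to establish that. Serine 111 does not share this inhibitor sensitivity, so it appears to be regulated separately. I could not claim that Raf-1 phosphorylates BAD directly: that needs a purified kinase assay, while Raf-1 knockdown would firm up its place in the route.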